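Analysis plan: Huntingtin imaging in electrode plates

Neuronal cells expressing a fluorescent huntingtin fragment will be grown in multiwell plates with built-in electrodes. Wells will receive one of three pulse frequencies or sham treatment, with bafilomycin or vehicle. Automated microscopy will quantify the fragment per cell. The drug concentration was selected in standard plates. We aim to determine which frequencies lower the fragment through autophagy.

These images come from cells exposed to drug and current together, and current can largely abolish the marker buildup that signals inhibition. Standard plates cannot reveal this. Because supporting evidence is sparse, we will check every frequency.

Companion wells, still in their treatment medium, will be lysed immediately when pulsing finishes. Using loading-normalized LC3-II, we will confirm a positive bafilomycin-minus-vehicle difference under sham, then divide the stimulated difference by it. Wherever this ratio falls well below one, allowing for replicate scatter, persistent fragment loss will be classed as inconclusive about autophagy.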